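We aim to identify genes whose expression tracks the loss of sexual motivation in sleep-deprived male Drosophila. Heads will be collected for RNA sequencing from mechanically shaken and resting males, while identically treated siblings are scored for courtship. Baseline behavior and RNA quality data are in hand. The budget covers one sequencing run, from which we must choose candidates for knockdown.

The natural first choice is to collect heads at lights-on (ZT0) after twelve hours of nighttime shaking. Courtship is largely preserved at that point, so the resulting genes would describe males without the deficit of interest. A later twelve-hour window, ZT16-ZT4, lowers courtship, and sixteen hours lowers it severely.

Our main treatment will therefore run from ZT12 to ZT4 at 15 seconds of shaking per minute. A comparison group will run from ZT20 to ZT4 at 30 seconds per minute, giving the same four hours of motion with less time kept awake. A third group will rest. All will be sampled about 30 minutes after ZT4, as their siblings begin ten-minute courtship assays.

Because support for these schedules is limited to one strain and setup, sequencing will wait for a behavioral pilot. The sixteen-hour males must court clearly less than both other groups, remain mobile, and show rebound sleep in a parallel cohort.

We will prioritize genes that distinguish the sixteen-hour group from both others. Changes shared equally by the shaken groups may reflect mechanical stress and will rank lower.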